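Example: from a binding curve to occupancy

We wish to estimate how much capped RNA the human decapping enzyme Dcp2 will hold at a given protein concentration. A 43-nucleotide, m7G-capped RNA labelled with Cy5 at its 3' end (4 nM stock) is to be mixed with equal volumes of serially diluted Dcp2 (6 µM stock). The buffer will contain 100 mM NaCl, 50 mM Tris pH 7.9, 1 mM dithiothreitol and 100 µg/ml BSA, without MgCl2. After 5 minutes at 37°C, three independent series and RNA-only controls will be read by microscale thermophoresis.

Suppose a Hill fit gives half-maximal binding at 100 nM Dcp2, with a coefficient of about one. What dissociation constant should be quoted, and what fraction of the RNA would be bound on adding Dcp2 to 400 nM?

The buffer contains no magnesium. Dcp2 needs a divalent metal to hydrolyse the cap, so the omission keeps the RNA intact while binding is measured. Could it also alter the affinity? Much of the binding comes from contacts between the RNA body and a positively charged protein surface, which do not require the catalytic metal, and 100 mM NaCl already provides substantial electrostatic screening. Magnesium could shift the value somewhat in a decapping reaction, but the occupancy we want is for the same buffer as the titration. The curve applies directly, and we simply state the conditions with the result.

Mixing equal volumes gives 2 nM RNA and a highest Dcp2 concentration of 3 µM. We take the fitted midpoint and the 400 nM as final concentrations. The top of the series is thirty times the midpoint, giving about 97% saturation, so the plateau is well defined. A Hill coefficient near one allows us to use a simple binding isotherm.

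The dissociation constant equals the free protein concentration at half saturation. At that point 1 nM RNA is bound, leaving about 99 nM of the 100 nM Dcp2 free. This 1% correction is smaller than ordinary pipetting error, so total protein can stand in for free protein.

At 400 nM Dcp2, the calculation is:

Fraction bound = [Dcp2]/(Kd + [Dcp2]) = 400/(100 + 400) = 0.80.

We therefore quote a Kd of about 100 nM at 37°C in this magnesium-free buffer, with the uncertainty taken from the three independent series. At 400 nM Dcp2, about 80% of the RNA will be bound, or 1.6 nM of the 2 nM present.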